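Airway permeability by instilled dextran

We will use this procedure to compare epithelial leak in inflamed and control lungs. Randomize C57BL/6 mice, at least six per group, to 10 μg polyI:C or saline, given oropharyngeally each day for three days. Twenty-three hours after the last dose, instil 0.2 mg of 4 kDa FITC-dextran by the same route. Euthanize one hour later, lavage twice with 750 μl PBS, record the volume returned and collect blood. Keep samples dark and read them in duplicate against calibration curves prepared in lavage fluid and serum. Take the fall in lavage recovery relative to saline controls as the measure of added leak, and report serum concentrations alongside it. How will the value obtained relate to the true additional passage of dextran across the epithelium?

Let's follow the 200 μg we put in. Assuming an instillate of roughly 50 μl, we start at 4 mg/ml. A 4 kDa dextran crosses healthy lung over hours, so we might roughly expect 10–30% to leave in one hour, and more with a damaged barrier. That leaves plenty to measure, with passive passage unlikely to exhaust the supply.

Could activated phagocytes take enough to imitate leak? If we allow a million cells, each drinking a generous 0.1–0.5 picolitres an hour, they take up 0.1–0.5 μl, or at most about 1% of the dose. Receptor-mediated uptake would tend to saturate at this concentration, and little dextran will be degraded within an hour. Against an added leak of, say, 20–40 μg, a microgram or two hardly matters.

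Next we consider what never arrives or never washes out. Some dose is swallowed, and two washes leave some behind, but equal fractional losses cancel in the ratio between groups. Inflammation could trap extra fluid, although two 750 μl washes dwarf the likely exudate in this model. Our recorded volumes will reveal any substantial difference, and we should calculate recovered mass from concentration and volume. We also need to dilute samples into the linear range, since lavage could contain around 100 μg/ml.

Serum gives us a check on direction. Dextran this small spreads through extracellular fluid and is filtered by the kidneys within tens of minutes, so the amount in blood will be well below the amount lost from the airspaces.

We should therefore get a reasonable approximation of the true additional passage, with only a slight overestimate from cellular uptake. The percentage fall represents the extra fraction lost from what would have remained in control lungs, while the difference in micrograms is scaled down by incomplete lavage. Lower recovery with comparable returned volumes and higher serum dextran can be read as increased epithelial leak.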